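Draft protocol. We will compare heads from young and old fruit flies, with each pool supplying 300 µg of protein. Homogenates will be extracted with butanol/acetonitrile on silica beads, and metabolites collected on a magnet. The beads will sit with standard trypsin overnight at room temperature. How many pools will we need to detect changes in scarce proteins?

Comments. Heads are tiny, but 300 µg is ample, so shortage of material isn't the concern. I would look at the step where a reagent meets undissolved matter. Anything sealed inside can escape treatment in every replicate alike. In sputum RNA preparations, bacterial DNA gets past the removal column, probably because the bacteria never break open.

Your aggregated protein may likewise shelter from trypsin. Scarce proteins could then drop out, and extra pools would do little to restore them.

For cultured cells on these beads, a hot, rapid digest identifies about a quarter more proteins, although the overnight one scores best on missed cleavages. For flies this is only a suspicion, so settle it before fixing numbers.

1. Prepare eight 100 µg bead samples from one combined homogenate, and digest four as drafted.
2. Shake four in 100 µL of rapid digestion buffer with heat-stable trypsin, at 1:25 for 60 minutes at 60 °C.
3. Choose on identifications, coverage and reproducibility, ahead of missed cleavages.
4. Estimate replication from independent pools digested the winning way.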